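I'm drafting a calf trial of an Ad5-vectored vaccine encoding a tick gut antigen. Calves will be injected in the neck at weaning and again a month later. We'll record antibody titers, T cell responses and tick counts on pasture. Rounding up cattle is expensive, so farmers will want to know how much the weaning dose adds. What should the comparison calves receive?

The thing to plan around is the repeated use of an immunogenic courier. Once recognized, a courier can be intercepted on its second trip, whether or not it carried anything on its first.

The conventional placebo at weaning would be empty Ad5, which could leave calves less responsive to their one real dose. A farmer who skips the first round has no such calves, so you could end up recommending a roundup on an exaggerated benefit.

I'm extrapolating from mice, in which Ad5 exposure generally weakens or erases subsequent antibody and CD8 responses to the encoded antigen. Even there, laboratories report mixed outcomes, and antibodies to an epitope carried on the capsid fiber can improve. Only your trial can say what cattle do.

Give the principal comparison calves buffer at weaning and vaccine a month later, and quote the benefit of two doses against them. Add a group given buffer both times for background tick burden. Treat empty Ad5 followed by vaccine as an experimental group in its own right, with identical dose, site and dates, and confirm exposure by anti-Ad5 serology. Compare it with buffer then vaccine for titers, T cells and tick counts individually, using confidence intervals and tests open to either an increase or a decrease.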